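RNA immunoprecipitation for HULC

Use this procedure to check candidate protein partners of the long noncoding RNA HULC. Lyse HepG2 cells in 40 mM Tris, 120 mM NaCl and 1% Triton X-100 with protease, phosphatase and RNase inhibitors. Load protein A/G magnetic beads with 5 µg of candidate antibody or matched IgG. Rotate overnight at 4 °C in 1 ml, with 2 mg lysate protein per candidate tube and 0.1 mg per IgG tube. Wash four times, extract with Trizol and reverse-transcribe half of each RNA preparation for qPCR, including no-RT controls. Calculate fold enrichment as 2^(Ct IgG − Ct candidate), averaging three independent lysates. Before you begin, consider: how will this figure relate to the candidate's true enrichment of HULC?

I start with what this ratio assumes. An IgG comparison works when both tubes see the same amount of RNA, so that the antibody is the only difference. Here the candidate tube receives 2 mg of lysate and the IgG tube 0.1 mg, in the same volume. That is a twentyfold difference in HULC concentration, and nothing downstream corrects it, since I reverse-transcribe half of each preparation and simply subtract the Ct values.

Could the background be insensitive to input? It would be if the nonspecific sites on the beads and IgG were already saturated at 0.1 mg. However, weak sticking and carryover usually rise with lysate concentration, so I expect roughly proportional background, perhaps with some flattening. A protein with no affinity for HULC could then give a Ct about 4.3 cycles earlier than IgG. The no-RT controls would look clean, and all three lysates would reproduce the effect. If the dilute IgG sample approaches the detection limit, the ratio will also become erratic.

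I also wonder whether the candidate precipitates might carry RNA indiscriminately. Some will, especially general RNA-binding proteins, but four washes should limit this, and I have no particular reason to expect it to rival a twentyfold imbalance. Measuring an unrelated transcript of similar abundance would show how selective the capture is.

The calculated figure will therefore overstate true enrichment, probably by something approaching twentyfold. A nonbinder could read about 20, and a real threefold enrichment about 60. I would give both tubes 2 mg from the same lysate in 1 ml, save an input aliquot, and report percent input alongside enrichment over IgG. Dividing existing values by 20 is only a rough rescue, because it assumes linear background, so I would repeat the assay with matched inputs before calling any candidate a partner.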